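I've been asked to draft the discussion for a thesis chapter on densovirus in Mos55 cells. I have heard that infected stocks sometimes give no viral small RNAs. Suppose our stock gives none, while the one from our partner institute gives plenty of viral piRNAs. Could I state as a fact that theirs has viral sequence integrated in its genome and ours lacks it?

No, I can offer integration only as a possibility. Ours might instead hold little or weakly transcribed virus, or a variant that strict mapping misses, and the stocks' histories and RNA preparation may differ too. What I can say firmly is that a Mos55 stock can be RT-PCR-positive without detectable densoviral small RNAs. An empty library would therefore leave even our infection status undetermined. I'll run RT-PCR on two viral regions, with DNase treatment and host, positive, no-template and no-reverse-transcriptase controls, report a confirmed positive as infected, and leave the cause open.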